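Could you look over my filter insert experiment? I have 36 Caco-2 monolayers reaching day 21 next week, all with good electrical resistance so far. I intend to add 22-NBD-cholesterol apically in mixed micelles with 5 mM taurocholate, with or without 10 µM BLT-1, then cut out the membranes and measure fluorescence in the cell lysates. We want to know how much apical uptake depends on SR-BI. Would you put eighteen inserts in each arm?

I would spend those inserts on choosing a probe, and order 21-methylpyrenyl-cholesterol today. BLT-1 should remove upwards of 60% of its uptake while leaving your NBD reading at vehicle level. Even eighteen inserts per arm could therefore miss substantial SR-BI activity.

Give each probe, at 5 µM for three hours, in three conditions: lipids with 2 mM taurocholate, lipids with 5 mM, and the latter plus BLT-1. Match the vehicle throughout. A carrier-dependent tracer should enter far better at 5 mM.

Rinse in 2 mM taurocholate buffer, lyse in 0.5% SDS, and use standards prepared in lysate (pyrene 330/400 nm, NBD 470/530 nm).

If only pyrene drops, that supports specific inhibition, and its effect and variance should set your insert count. If both drop, see whether that persists without SR-BI. If neither does, check your inhibitor and receptor expression.

Findings vary between labs, so verify this on your filters. Don't assume NBD is passive, either: high-dose ezetimibe can reduce its uptake in Caco-2, as can SR-BI deletion in mouse macrophages. Add ezetimibe and SR-BI or NPC1L1 knockdown checks first.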